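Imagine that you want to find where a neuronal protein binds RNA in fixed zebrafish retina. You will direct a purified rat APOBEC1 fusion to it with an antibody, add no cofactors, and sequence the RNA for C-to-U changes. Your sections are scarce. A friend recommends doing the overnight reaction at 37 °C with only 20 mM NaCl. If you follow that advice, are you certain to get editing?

Most of us would first try PBS at a temperature comfortable for a fish. The trouble is that a working enzyme can then look dead. Purified rat APOBEC1 fusions without cofactors can lose all editing visible by Sanger sequencing at 25 °C, or with as little as 75 mM NaCl.

So is your friend's recipe certain to work? No, although it is the right place to start. The limits come from one fusion acting on one RNA, and labs differ in what they find. For your retina, treat the loss as a risk to be tested.

Alongside your first section, put the enzyme on a substrate RNA overnight, in duplicate. Try 20, 75 and 150 mM NaCl at 37 °C, add 20 mM at 25 °C, and include a tube without enzyme. Then amplify by RT-PCR and read the traces. Don't assume, either, that cold PBS stops the enzyme completely during binding.

If even the warm, low-salt tubes are blank, examine your protein, RNA and primers. If they edit, commit your sections to that condition.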